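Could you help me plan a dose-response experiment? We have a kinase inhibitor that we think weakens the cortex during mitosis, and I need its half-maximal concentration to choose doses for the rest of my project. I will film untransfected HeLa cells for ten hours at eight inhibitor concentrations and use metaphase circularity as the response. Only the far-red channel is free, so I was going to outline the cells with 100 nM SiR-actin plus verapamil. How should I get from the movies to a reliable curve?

Change the stain first, because the curve depends on undisturbed outlines. SiR-actin stabilises filaments, and 100 nM can give HeLa cells blebs and aggregates in six hours. With verapamil, blebbing can start within an hour. That resembles the cortical defect you are looking for and could shift both the baseline and the apparent potency.

1. Use the weaker-binding SiR-XActin at 0.5–1 µM, starting at 1 µM, without verapamil.
2. Incubate for about two hours at 37°C and do not wash. Include the probe in every inhibitor dilution, because it washes out quickly.
3. Run a twelve-hour pilot without inhibitor. Compare blebbing and circularity with solvent-only cells in transmitted light, and look for fluorescent aggregates. The supporting evidence is largely qualitative and comes from the developers, and normal division timing does not establish normal shape.
4. Keep the lowest probe dose that outlines most cells.
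5. Calculate metaphase circularity as 4π × area / perimeter², average it by well, and fit a four-parameter logistic curve against log concentration. Repeat with independent cultures.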